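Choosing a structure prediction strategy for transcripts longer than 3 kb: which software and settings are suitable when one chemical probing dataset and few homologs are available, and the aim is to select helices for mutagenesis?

A sound default is RNAstructure with probing restraints, run in windows through SuperFold. Select helices by pairing probability, because a single minimum free energy structure is unreliable at this length.

1. Normalize the reactivities, marking primer sites, high-background positions and those with fewer than about 1,000 reads as missing data.
2. For SHAPE, use a slope of 1.8 and an intercept of −0.6 kcal/mol. For conventional DMS data, use RNAstructure's DMS option with G and U masked.
3. Limit pairing distance to 600 nt, with partition function windows of about 1,200 nt and folding windows of 3,000 nt.
4. Find regions of low reactivity and low Shannon entropy using rolling medians of about 55 nt.
5. Choose local helices of at least five or six pairs with probabilities above 0.9 that survive changes in window size and pairing distance.

ViennaRNA is a good alternative for scripting many mutant designs, while ScanFold highlights unusually stable local elements. A few homologs can be folded jointly in TurboFold II, but will rarely yield significant covariation.

If long-range pairing is plausible, add full-length runs without the distance limit, for which LinearPartition is fast. Fold both with and without restraints, since probing reflects the dominant conformation and can hide transient or protein-dependent pairings. Rank shared, restrained-only and unrestrained-only helices separately and test some of each, even if a strand is reactive or paired locally. Some will be false, so require compensatory rescue.

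Before ordering, refold both disruptive mutants and their compensatory combination without the wild-type restraints, keeping designs in which only the combination restores the helix.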